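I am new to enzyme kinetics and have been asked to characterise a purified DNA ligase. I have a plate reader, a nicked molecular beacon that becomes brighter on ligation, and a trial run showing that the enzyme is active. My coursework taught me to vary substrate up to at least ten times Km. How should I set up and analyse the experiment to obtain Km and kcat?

Your signal arises when the ligase seals a nick and the beacon responds by brightening, so slopes measure ligation only while that response keeps pace. At high beacon concentrations it can lag, and going to ten times Km may then depress both constants or suggest false inhibition.

Put eight concentrations, in triplicate, between about 10 and 225 nM, with roughly 1 nM enzyme and saturating ATP. Add test wells at 300, 600 and 1,200 nM. Trouble may start near 300 nM, though evidence for a general threshold is slight. Cut off safely below any delayed rise or declining rate.

Before calling a decline inhibition, run briefly ligated, end-labelled, quencher-free substrate on a urea gel across the same range. Real inhibition also lowers fraction ligated × substrate concentration.

Convert valid slopes to rates by dividing by the sealed-minus-nicked calibration slope. Fit v = Vmax[S]/(Km + [S]), calculate kcat = Vmax/[E], and state what you excluded. Reaching twice Km is workable, although imprecise. If Km lies near or above your cutoff, switch to gel time courses.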